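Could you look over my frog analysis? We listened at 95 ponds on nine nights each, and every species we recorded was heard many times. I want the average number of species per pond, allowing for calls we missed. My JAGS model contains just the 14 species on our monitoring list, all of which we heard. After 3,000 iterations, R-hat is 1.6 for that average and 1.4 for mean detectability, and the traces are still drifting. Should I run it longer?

Yes. Extra iterations can fail when total richness is estimated by data augmentation in JAGS with a Beta(0.001, 1) inclusion prior. There, nearly complete surveys make inclusion indicators mix very slowly, sometimes driving R-hat past 1.5 or to infinity, whereas sparse surveys tend toward wide, inflated estimates.

Your model has a fixed list of 14 species, so it has no inclusion indicators to stick. Treat this as ordinary nonconvergence. Lengthen burn-in and sampling, then report the average once traces overlap, R-hat is close to 1 and effective sample sizes are adequate.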